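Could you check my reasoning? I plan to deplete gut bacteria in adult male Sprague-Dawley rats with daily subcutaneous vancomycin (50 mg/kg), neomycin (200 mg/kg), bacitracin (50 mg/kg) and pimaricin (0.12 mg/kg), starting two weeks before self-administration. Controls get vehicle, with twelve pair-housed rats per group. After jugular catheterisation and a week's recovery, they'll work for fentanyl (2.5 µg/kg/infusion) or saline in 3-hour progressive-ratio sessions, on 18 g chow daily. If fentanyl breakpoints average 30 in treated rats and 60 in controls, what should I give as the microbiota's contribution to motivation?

A breakpoint records how long a rat keeps pressing as the price rises, so it responds to health, muscle strength and drug exposure as well as motivation. To attribute a change to the microbiota, your treatment must reach the gut bacteria and leave the rest of the rat largely alone.

The subcutaneous route undermines both requirements. Vancomycin, neomycin and bacitracin are used for gut depletion because they are barely absorbed when swallowed. Injected, they circulate and leave mainly through the kidneys, with little reaching the gut lumen. Some could arrive in bile and shift the community, but substantial depletion is unlikely.

Meanwhile, you get the toxicity that oral dosing avoids. All three can injure the kidneys, and neomycin also damages the inner ear and can impair neuromuscular transmission. At 200 mg/kg daily for over three weeks, combined with the other two, I would expect serious kidney injury and possibly deaths. A uraemic, weak rat could easily stop at 30 rather than 60, so you could see exactly this result if gut bacteria contributed nothing. Vehicle controls cannot separate those explanations, and saline responding may be too low to reveal a general loss of capacity.

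I therefore wouldn't assign any of the 50% reduction to the microbiota. It would be an effect of systemic antibiotics, most likely sickness. Please revise the protocol with your vet before dosing, giving the cocktail in drinking water or by gavage at established oral doses. Confirm depletion by faecal 16S qPCR, monitor weight, water intake and creatinine, and check progressive-ratio responding for food. If the difference persists in healthy, depleted rats and reverses with recolonisation, you can attribute it to the microbiota, though still as a change in breakpoint rather than a percentage share of motivation.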